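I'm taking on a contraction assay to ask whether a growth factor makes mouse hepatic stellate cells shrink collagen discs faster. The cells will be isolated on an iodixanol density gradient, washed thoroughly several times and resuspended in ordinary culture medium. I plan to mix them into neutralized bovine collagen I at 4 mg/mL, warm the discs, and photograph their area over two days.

The iodixanol makes me pause, because just 3% in neutralized collagen prevents setting over the normal half hour at 37°C. If I wanted it in the discs, I'd set them first and try soaking a spare, or use covalent crosslinking if it had to be there during setting.

Here, though, it belongs only to the gradient. The thorough washes remove it before the cells meet collagen, leaving nothing to block gelling. I'll neutralize on ice at 1x salt, add the washed cells, and incubate at 37°C for 30–60 minutes as usual.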